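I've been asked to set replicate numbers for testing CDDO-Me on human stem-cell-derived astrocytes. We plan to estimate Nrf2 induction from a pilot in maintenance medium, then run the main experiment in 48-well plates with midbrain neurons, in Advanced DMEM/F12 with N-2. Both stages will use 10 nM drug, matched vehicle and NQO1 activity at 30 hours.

My calculation assumes that "nothing added" means the same thing before and after a change of surroundings. Yet surroundings can provide what the experimenter withholds, leaving the control partly treated. I'm reminded of unfed tadpoles that fill their guts in apparently clean water, possibly with microbes or debris.

If the new medium activates Nrf2, my vehicle wells will start high. The pilot will promise an effect that the main experiment can't deliver, and I might blame the neurons for suppressing it.

With primary human astrocytes, this medium can raise the baseline even without neurons, and Keap1-directed drugs can give only about 1-fold induction in co-culture. Replication can't recover that. The ingredient is unknown, and I can only suspect that my cells behave alike.

So I'll widen the astrocyte-only pilot to include the neuronal medium and Neurobasal with B-27, each with vehicle and drug. High vehicle activity with no further rise will mean changing the base. Once a medium preserves a low baseline and induction, I'll confirm differentiation and induction in co-culture, and calculate replicates from that effect and variance.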